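At 1%, the detergent Empigen washes loosely associated proteins off spliced RNA, so people expect only direct or crosslinked contacts to remain. The exon junction complex, however, locks around the RNA, and even an indirectly attached subunit still retrieves it. A treatment's reputation is a poor guide to what a protected structure can withstand.

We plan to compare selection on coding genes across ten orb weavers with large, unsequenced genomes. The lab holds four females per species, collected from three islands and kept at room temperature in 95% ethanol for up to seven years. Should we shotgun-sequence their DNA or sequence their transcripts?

The main argument against transcripts here is a belief that handling has destroyed them, and such beliefs overlook whatever is sheltered. Here storage takes the detergent's place and RNA is the survivor, though no molecular lock is implied. Loss of water probably slows its decay. Choosing DNA would spend most reads on noncoding sequence and split genes across contigs.

Try transcripts first. Spiders kept like these can deliver around 90% BUSCO recovery and thousands of shared single-copy genes.

1. Reserve vouchers, and choose a few pilot animals, including the oldest.
2. Blot them and grind them whole over liquid nitrogen.
3. Extract each with 900 µl of TRIzol and 8 µl of glycogen, scaling up for large females.
4. Prepare amplified cDNA and Nextera XT libraries, then sequence and assemble.
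5. Check BUSCO recovery, and use DNA for species that keep failing.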